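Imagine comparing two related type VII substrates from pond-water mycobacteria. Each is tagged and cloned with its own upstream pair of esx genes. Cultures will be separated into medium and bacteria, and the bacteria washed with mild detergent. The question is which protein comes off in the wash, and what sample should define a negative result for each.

Write total substrate as S + E + C: supernatant, extract and protein remaining in cells. An extraction control needs E near zero with C detectable. Observing S = 0 does not fix E.

Indeed, for one ESX-5 substrate in Mycobacterium marinum, YxxxD/E mutation removes S but leaves E, whereas deleting the upstream esx pair makes both undetectable and leaves C. For these relatives, assume S and E need separate measurement.

Therefore, blot all three fractions from intact and pair-deleted constructs, diluting intact samples to match cellular signals. Adopt each deletion as the negative when its extract is blank and the matched intact extract shows a band.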